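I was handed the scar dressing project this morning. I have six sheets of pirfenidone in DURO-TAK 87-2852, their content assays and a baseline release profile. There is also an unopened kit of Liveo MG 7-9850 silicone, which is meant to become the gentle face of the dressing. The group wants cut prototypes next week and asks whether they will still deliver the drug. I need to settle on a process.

The usual route would be to cure the silicone on a liner and laminate it, but cured gel holds poorly to acrylic and could stay on the scar when the dressing comes off. Sparing the drug some heat and the platinum catalyst some inhibitors is not worth that. I will cure it on the matrix itself, where the liquid can presumably wet and anchor first.

That makes drying my priority. I need uniform sheets with less than 1% residual solvent, so I will try an hour at 80 °C and measure what remains. Once they cool, I will tape them face up on paper, which resists warping.

I will mix the two parts 1:1, degas, and coat within about 30 minutes at 25 °C, using a knife wider than the matrix. My target is 15–20 mg/cm². Around 10 is borderline, and a layer that thin may cure incompletely and separate. Pirfenidone dissolves poorly in silicone, which tempts me to go thin, but I should expect little change in release between 10 and 20.

I will cure a first strip for 20 minutes at 80 °C, with 10 minutes at 100 °C as my alternative. A gap near 600 µm is a reasonable first guess, depending on our coater and the layers underneath. To adjust it, I will punch coated and uncoated discs and divide their mass difference by the disc area. After curing, I can roll on low-density polyethylene liner and cut.

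Before using the remaining sheets, I will stick samples down and peel them off. Smearing or transfer will send me back to drying, thickness and cure. The evidence on lamination and release is thin, so I also want our own content assays and replicated release curves against the baseline. Any clinical wound use would still need validated sterilization and safety testing.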